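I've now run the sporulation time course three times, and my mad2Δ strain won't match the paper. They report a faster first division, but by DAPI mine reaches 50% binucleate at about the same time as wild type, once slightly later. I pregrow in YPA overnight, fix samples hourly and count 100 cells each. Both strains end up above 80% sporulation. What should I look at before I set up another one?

Check how large the paper's difference is and how they measured it. Losing Mad2 shortens metaphase I by minutes to tens of minutes, which hourly samples can't resolve when meiotic entry varies by an hour or more. It also slows the step from prophase exit to metaphase I, which can offset the gain by the time cells turn binucleate. If they scored Cdc14 release, that can come before anaphase in mad2Δ and exaggerate the difference. Your strain may well be fine.

Rather than repeat this design, film about 50 cells per strain every five minutes with Rec8-GFP and Mtw1-tdTomato. Time kinetochore reclustering (prophase exit) to splitting, then splitting to bulk Rec8 loss (anaphase). For metaphase alone, tagged Spc42 or tubulin can replace Mtw1. If you must fix cells, use an inducible NDT80 block and release, sample every 10 to 15 minutes, stain spindles and count 200 cells, including tetranucleates as having divided.

If the paper also used hourly DAPI, match their strain background, temperature and pregrowth density, and confirm your deletion by PCR, since good sporulation doesn't verify it.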